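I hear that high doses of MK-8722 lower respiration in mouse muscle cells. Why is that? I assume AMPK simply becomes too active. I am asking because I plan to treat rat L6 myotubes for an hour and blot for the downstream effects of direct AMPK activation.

In serum-free C2C12 cultures, an hour at 10 µM lowers respiration, whereas 1 µM does not. That does not establish excess AMPK activity as the cause. Impaired mitochondria probably activate AMPK themselves by raising AMP, which would confuse your interpretation.

The L6 threshold is unknown, so stay low. Try 1 µM first, titrate around it with DMSO matched, and blot for phospho-ACC and AMPK phospho-Thr172. If both rise together, measure oxygen consumption, and reduce the dose or change compounds if it drops. Use the lowest dose that phosphorylates ACC strongly without evident stress.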